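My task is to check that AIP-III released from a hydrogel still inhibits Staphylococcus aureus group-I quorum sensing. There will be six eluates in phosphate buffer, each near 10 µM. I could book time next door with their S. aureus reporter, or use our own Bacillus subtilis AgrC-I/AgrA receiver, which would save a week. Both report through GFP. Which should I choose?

The quicker route puts the right receptor in a substitute organism. That only helps if the ligand does the same thing there, and relocating a receptor can weaken, exaggerate or invert an effect.

For this pairing, it inverts. AIP-III alone at this dose gives about 70% of the cognate response in Bacillus, though no one knows why. Intact peptide would brighten the cells while a dead eluate would resemble buffer, so I could blame the gel for spoiling a peptide it had preserved. With basal AgrA activity leaving perhaps a twofold window, I couldn't trust the size to transfer either.

I'll book the S. aureus reporter, and compare dilution series of each eluate with fresh AIP-III under AIP-I stimulation, including eluate from an empty gel. Bacillus carrying the whole agr operon won't do as a fallback, because AIP-III fails to inhibit that too.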